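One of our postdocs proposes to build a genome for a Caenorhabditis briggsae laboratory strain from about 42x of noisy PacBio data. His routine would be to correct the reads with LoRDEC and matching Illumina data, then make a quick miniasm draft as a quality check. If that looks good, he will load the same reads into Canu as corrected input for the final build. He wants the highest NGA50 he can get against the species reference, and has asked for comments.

The weak point is using miniasm to approve reads for Canu. Reads can assemble well in one and very badly in the other. With simulated C. elegans and real Arabidopsis data, Canu's NGA50 falls more than tenfold when CONSENT takes over its correction, while miniasm does far better on those same reads. That damage has not been established for LoRDEC, but raw input remains the right default for Canu. I would revise the work as follows.

1. Build the Canu assembly from the untouched PacBio reads, with `genomeSize=108m`, and let it correct, trim and assemble them. Leave out the `-corrected` flag. If he makes only one change, it should be this one.

2. Make the miniasm draft from LoRDEC reads as intended, but treat it as a competing assembly.

3. Make another miniasm draft from raw reads, using overlaps from `minimap2 -x ava-pb`, and polish it afterward. Correction ahead of miniasm helps in some cases and severely fragments the assembly in others, so he needs to see both orders on his own data.

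4. Tabulate each assembly's total length and its length in contigs longer than 50 kb. If the LoRDEC route is far below 108 Mb on either count, switch to the raw-read route before spending time on parameters. If it is close, carry it forward, since size alone can conceal a tenfold loss of contiguity.

5. Calculate NGA50 against the reference, and estimate base accuracy with the Illumina reads. Miniasm has no consensus step, so long contigs may still carry whatever errors were in its input. Any final short-read polishing should be applied to all candidates before they are scored.

6. Discard candidates that are too inaccurate for gene annotation, and release the remaining assembly with the best NGA50.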